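At a DNA site where both parent plants carry only one allele, their seedlings should all match. Some genotyping software nevertheless reports a second allele now and then, probably because it overlooks base quality. Such sites are so numerous that thousands of false variants can result.

On a rocky slope, a surveyor listening for pikas sometimes assigns a neighbour's call to an uninhabited plot. Repeated over many visits, such mistakes make the animals seem more widespread, unless the analysis is anchored by unmistakable records. Both tallies grow because there are so many chances to mistake nothing for something.

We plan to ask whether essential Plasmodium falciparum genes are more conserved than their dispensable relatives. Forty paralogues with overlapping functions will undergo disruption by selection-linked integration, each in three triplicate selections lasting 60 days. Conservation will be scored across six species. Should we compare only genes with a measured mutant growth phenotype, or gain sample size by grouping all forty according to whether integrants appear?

Dispensable paralogues stand where the invariant sites and uninhabited plots stood. Each offers a chance for a stubborn locus or poor construct to imitate essentiality. That chance is poorly known, but is around one in six even after repeated selection. If four genes are essential, about six impostors would join them, and could conceal a real difference in conservation.

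Choose the smaller comparison. Genes without integrants are undetermined and belong in neither group, because most may be dispensable. The unmistakable records must come from another experiment, so excise those genes conditionally with DiCre, verify by PCR, and follow roughly four cycles alongside mock-treated parasites. Admit a gene to the essential group only when its demonstrated loss prevents proliferation.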